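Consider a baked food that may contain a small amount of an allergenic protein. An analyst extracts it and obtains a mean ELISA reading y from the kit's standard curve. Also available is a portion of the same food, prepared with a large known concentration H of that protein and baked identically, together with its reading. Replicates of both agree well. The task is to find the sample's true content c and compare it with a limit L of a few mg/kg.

Only a fraction R of the protein survives baking and extraction in detectable form, so y = cR(c). Correcting with the concentrated reference gives y/R(H) = cR(c)/R(H), which equals c only when both recoveries match. If recovery slides from roughly 0.8 to 0.4 at trace levels, the estimate is c/2. Replication reduces scatter but leaves this ratio untouched. The sample fails when its recovery is below y/L, so hold it whenever that is plausible.

The decline is sparsely documented and unexplained, so R must be measured locally. Using a diluted premix, add allergen before baking at 0, 0.5L, L, 2L and 5L, defining content as protein added over finished mass. Extract each repeatedly with the sample.

Between adjacent references (c1, y1) and (c2, y2), the response is approximately straight, so (c − c1)/(c2 − c1) = (y − y1)/(y2 − y1). Hence c = c1 + (y − y1)(c2 − c1)/(y2 − y1), valid only between references.

Because readings rise with content, release requires y to fall below the reading of an independent reference at L by more than the measurement uncertainty.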